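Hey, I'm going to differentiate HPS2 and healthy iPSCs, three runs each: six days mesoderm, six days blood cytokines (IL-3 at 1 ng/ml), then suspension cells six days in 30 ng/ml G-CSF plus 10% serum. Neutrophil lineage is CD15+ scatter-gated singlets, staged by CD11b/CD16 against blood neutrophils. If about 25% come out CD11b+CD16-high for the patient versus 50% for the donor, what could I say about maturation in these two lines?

Let's start with what sits in our denominator. These cultures can make macrophages as well as neutrophils, so could they dilute the patient's mature fraction? If both lines were really 50% mature and the donor gate were clean, we would need half the patient's CD15+ gate to be CD16-low contaminants. Macrophages are usually larger and CD15-dim or negative, while eosinophils get little encouragement from low IL-3 and no added IL-5. Even a generous 10% contamination only takes us from 50% to 45%. That is unlikely to explain the gap, and CD14 plus a cytospin would confirm it.

Next, could G-CSF run out? At 30 ng/ml we have about 1.5 nM, or roughly 10^12 molecules per ml. A million cells per ml, each clearing perhaps a thousand molecules an hour, would use around 10^11 in six days. At ordinary densities, both lines should stay well supplied.

Then we have two clocks to compare. Maturation after the last division takes roughly four to six days, about our whole G-CSF window, while mature neutrophils last perhaps one to three days in culture and lose CD16 as they die. A delay of a day or two, or faster loss of mature cells, could therefore plausibly halve our percentage. Either would be a real difference between the lines, but one harvest cannot separate them from a block.

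So, if the gap holds across the three runs, we can say that the HPS2 line shows impaired neutrophil maturation in this culture, with about half the donor's proportion of CD15+ cells reaching the mature phenotype at day 18. That fits the neutropenia of HPS2. Absolute counts, annexin V and a harvest two days later would help distinguish arrest, delay and loss. With one line of each, we would need a corrected clone or more patients to attribute the difference specifically to AP3B1.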